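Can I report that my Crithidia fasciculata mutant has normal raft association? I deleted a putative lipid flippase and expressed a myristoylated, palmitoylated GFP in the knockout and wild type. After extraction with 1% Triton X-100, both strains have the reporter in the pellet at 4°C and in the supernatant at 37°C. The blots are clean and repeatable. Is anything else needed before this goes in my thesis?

Best answer: Add an extraction at an intermediate temperature, where the wild-type reporter is just beginning to dissolve. Weakened association gives way there while normal association holds. Your current conditions favour finding no difference, because even weakly held protein can pellet at 4°C and even strongly held protein escapes at 37°C.

1. Pilot wild type at several temperatures, such as 16, 20 and 24°C. The suggested start of 20°C rests on limited evidence. Settle the temperature and timing before examining the knockout.
2. Grow reporter cells and cytosolic GFP cells for both strains. Three temperatures and two fractions make twelve reporter lanes and twelve control lanes.
3. Wash mid-log cells and suspend them at 10⁷/mL in 150 µL of 1% Triton X-100 in PBS, brought beforehand to 4°C, your chosen temperature or 37°C.
4. Leave them for 10 minutes. Put the middle tubes in a regulated block, since small fluctuations matter most there.
5. Centrifuge for 5 minutes at 1,000 × g. Keep the supernatant, and take up the pellet in 150 µL of extraction buffer.
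6. Centrifuge the supernatant for 10 minutes at 17,000 × g, at its extraction temperature. The cleared liquid is your soluble fraction.
7. Mix each fraction with 50 µL of 4× sample buffer, heat for 5 minutes at 95°C, and blot 35 µL.
8. Subtract background and calculate pellet/soluble ratios. Compare the strains' middle-temperature values with Welch's t-test, using at least three biological replicates.

Cytosolic GFP in a pellet suggests incomplete lysis or carryover. Wild-type reporter should still pellet cold and dissolve warm. Persistent insolubility would suggest aggregation or cytoskeletal binding, making the assay unsuitable.

A drop at the middle temperature alone means association is weakened rather than lost. Lipids, anchoring proteins or acylation could each be responsible. Confirm membrane localization by microscopy, and describe your result as detergent resistance, which only approximates rafts in live cells.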